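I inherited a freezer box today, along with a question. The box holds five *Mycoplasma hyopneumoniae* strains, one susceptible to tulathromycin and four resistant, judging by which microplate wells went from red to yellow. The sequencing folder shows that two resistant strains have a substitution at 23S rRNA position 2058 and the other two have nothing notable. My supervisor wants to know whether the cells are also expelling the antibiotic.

A yellow well reports acid production, so anything that slows these cells can look like antibiotic activity. That matters because I would block efflux with reserpine, and its usual 20 µg/mL inhibits this species. I will begin at 5 µg/mL, about 8 µM.

That figure comes from only a few related strains, so mine need checking. I will set up about 10⁶ CFU/mL at 0, 5, 10 and 20 µg/mL, with constant DMSO and no antibiotic. Around 48 hours, I will keep the highest dose that yellows in step with the control, or try less if none does. Then I want overlapping colony counts on drug-free agar, daily for four days, in susceptible and resistant strains.

Next come paired MICs, with reserpine-only and solvent-only wells throughout. I am looking for MIC without inhibitor divided by MIC with inhibitor to reach four repeatedly. The unmutated strains could fall a hundredfold or more even at this dose, while the 2058 mutants may barely move. Neither outcome would tell me which pump is present.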